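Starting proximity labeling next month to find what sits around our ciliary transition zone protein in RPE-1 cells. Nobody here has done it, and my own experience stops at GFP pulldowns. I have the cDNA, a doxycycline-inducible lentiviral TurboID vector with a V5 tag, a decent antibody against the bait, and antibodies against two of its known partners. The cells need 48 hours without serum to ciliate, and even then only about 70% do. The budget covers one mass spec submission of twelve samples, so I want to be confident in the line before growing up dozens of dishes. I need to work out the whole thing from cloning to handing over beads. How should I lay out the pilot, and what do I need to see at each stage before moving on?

Build the pilot around localization, since excess bait spills out of the transition zone. Clone both N- and C-terminal fusions, plus a TurboID control, ideally cilium-targeted. Transduce at an MOI around 0.3, select, and confirm full-length products by V5 blot.

Next, titrate doxycycline from 0 to 200 ng/mL during the last 24 hours of starvation. Move on when your bait antibody shows near-endogenous expression, V5 sits between gamma-tubulin and ARL13B, and ciliation stays near 70%, which is plenty.

Then try 50 µM biotin for 10, 30 and 60 minutes. Take the shortest pulse giving a clear fluorescent streptavidin spot at the ciliary base and a blot ladder above the no-biotin control.

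Rehearse with one or two 15 cm dishes per line. Wash five times in cold PBS, sonicate in RIPA, and check that the bait dissolves. If not, lyse in 1% SDS and dilute. Start with 25 µL of magnetic streptavidin beads per milligram, washing with RIPA, 1 M KCl, 0.1 M carbonate and 2 M urea. Scale up only when at least one partner, preferably both, is enriched over control. The bait is usually enriched too, but some proteins accept biotin poorly, so a faint bait is acceptable if it localizes correctly and labels a partner well.

Submit four independent replicates each of bait, TurboID control and uninduced bait, all starved and given biotin, budgeting about five dishes apiece. Finish with detergent-free washes in the facility's preferred buffer, and blot 5% before handing over.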